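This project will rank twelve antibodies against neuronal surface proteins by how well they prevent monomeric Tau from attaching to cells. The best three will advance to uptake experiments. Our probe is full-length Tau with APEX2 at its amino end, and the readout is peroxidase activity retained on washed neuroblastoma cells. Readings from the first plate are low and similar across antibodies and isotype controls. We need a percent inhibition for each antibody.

Ranking will wait until we have shown that there is binding to inhibit. APEX2 at Tau's N-terminus can eliminate attachment despite intact heparin-binding repeats, probably by covering a membrane-binding region. Percentages calculated from the present plate could therefore be ratios of noise.

**Probe qualification.** We will purify a C-terminal fusion, our intended replacement, alongside the current probe and free APEX2. Cells will receive matched concentrations spanning 200 nM for 30 minutes at 4 °C without serum, followed by cold washes. Each reading will be divided by its preparation's specific activity. Net binding is the fusion value minus the free enzyme value, and it must increase with dose for a probe to qualify. If neither qualifies, we will test untagged Tau.

**Ranking.** We will repeat the plate with the qualified probe at a subsaturating dose and calculate:

Percent inhibition = 100 × (1 − net binding with antibody / net binding with isotype control).

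**Uncertainty.** Evidence for the orientation effect is narrow, so the comparison on our own cells will decide which probe we use.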